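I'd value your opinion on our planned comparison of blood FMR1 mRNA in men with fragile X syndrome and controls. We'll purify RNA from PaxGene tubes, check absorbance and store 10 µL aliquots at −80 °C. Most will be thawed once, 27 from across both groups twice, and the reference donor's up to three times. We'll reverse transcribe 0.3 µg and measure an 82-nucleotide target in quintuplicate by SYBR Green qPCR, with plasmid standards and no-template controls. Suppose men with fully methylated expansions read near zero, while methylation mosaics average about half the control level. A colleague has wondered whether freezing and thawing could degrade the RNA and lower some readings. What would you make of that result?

The obvious reading is that full methylation silences FMR1, while mosaics keep transcribing from their unmethylated alleles. Could thawing mimic that? It would have to destroy half to nearly all of the target, selectively in patients. But purified RNA tolerates a few thaws well, and an 82-nucleotide target survives even moderate fragmentation. Besides, most samples are thawed once, and the twice-thawed ones come from both groups. Any slight loss in the reference donor's RNA would rescale patients and controls alike. So the biological reading holds: fully methylated men have little or no FMR1 mRNA in blood, and mosaics retain about half the control level on average.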